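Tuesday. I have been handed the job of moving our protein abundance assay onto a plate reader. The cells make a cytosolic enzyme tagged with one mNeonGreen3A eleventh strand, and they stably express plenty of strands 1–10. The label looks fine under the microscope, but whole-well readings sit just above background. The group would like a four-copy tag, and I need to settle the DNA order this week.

Most people would first paste in the existing strand four times. I would expect hardly any extra light, probably because these repeats cling together, though that explanation is only modeled.

I will instead drop the dispensable last three residues, an aspartate and two methionines, from each repeat. Then I will add back one or two aspartates to encourage repulsion, trying both phenylalanine and tyrosine at position 12. Lone strands cannot tell me which repeats well, so I will order four-copy enzyme fusions, include the native array, and choose by expression-normalized brightness.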